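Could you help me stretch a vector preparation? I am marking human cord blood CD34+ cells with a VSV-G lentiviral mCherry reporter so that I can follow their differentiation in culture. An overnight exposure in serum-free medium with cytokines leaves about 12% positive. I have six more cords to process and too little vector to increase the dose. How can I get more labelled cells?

Pilot a 24-hour transduction in medium thickened with methylcellulose to about 3 centipoise (cP). Standard medium is only about 0.8 cP, and a higher dose would leave that inefficiency in place. The severalfold gain is best supported for NK cells with BaEV-enveloped vectors. It seems to require a receptor that the cells express, and evidence for blood stem cells, with either envelope, is preliminary. Test one cord first.

Prepare 3% methylcellulose of roughly 56 kDa in basal medium. Run dilutions of 0.1–0.8% through a capillary viscometer at 37°C, taking cP as 0.69 × sample time / water time. Interpolate log viscosity against concentration. Each well needs a stock volume of final volume × required percentage / 3, with cells and vector counted in the final volume.

Keep your cytokines and vector dose, omit enhancers, and compare plain medium with 2, 3 and 5 cP, since excessive thickness reduces the benefit. Wash with warm medium after 24 hours. Count viable mCherry-positive cells about nine days later, and verify that differentiation is unchanged.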